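Antibody staining is meant to help vaccine developers pick out well-made HIV envelope proteins on cells. Yet an abundant, properly cleaved protein may hardly stain when a sugar chain screens the antibody's docking site. Antibodies against other regions show that it is there. Any binding assay can confuse a screened target with a scarce one.

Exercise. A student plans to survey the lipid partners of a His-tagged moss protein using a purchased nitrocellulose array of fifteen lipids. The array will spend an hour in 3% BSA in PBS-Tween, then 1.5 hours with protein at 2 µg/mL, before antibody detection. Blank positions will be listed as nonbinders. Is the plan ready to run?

Solution. The test protein takes the antibody's role, each head group is a docking site, and the BSA applied beforehand may act as the screen. Any resulting error would put real partners on the list of nonbinders. On hand-spotted PVDF, blocking first can reduce or abolish binding, probably by physical covering. Whether purchased nitrocellulose arrays behave alike is unknown, so the plan needs a check.

The sugar is built into the viral protein, but the student chooses when BSA arrives. Use two arrays from one batch. Treat one as planned. Put the other, still dry, directly into fresh 3% BSA in PBS-Tween already containing 2 µg/mL protein, so that blocking and binding proceed together. Allow both 1.5 hours with protein, and capture them in one exposure. If order matters, the second should show stronger or additional spots. In that case adopt the combined step, confirming new partners by liposome sedimentation.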